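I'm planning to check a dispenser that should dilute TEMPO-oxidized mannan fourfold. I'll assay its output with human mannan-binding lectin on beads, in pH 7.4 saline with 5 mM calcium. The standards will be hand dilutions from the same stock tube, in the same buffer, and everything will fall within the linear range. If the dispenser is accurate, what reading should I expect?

Carboxylated mannan measured at one fixed calcium level does resemble a known trap. When materials with different requirements share a setting, the less well suited one is undervalued. Against native mannan, your polymer would read misleadingly low at 5 mM, since 30 mM or more restores part of its signal.

That bias needs two different materials, though, and your samples and standards come from one tube. Whatever the buffer does to the polymer's response is already built into the standard curve.

Keep your usual buffer, subtract the blanks and read the samples off that curve. You should get one quarter of the starting concentration, within ordinary assay scatter.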